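An assay for the enzyme Sirt4 is supposed to count the chemical tags it removes from peptides. It does so indirectly, through nicotinamide released from a cofactor. One tagged peptide, however, also provokes cofactor breakdown while keeping its tag, so the assay reports more work than was done.

Physiologists meet a similar difficulty when they treat phosphate crossing mouse intestine as leakage between cells. At low millimolar concentrations, carrier proteins can move a comparable amount, and the tissue looks leakier than it is. In each case, a sum has been named after just one of its terms.

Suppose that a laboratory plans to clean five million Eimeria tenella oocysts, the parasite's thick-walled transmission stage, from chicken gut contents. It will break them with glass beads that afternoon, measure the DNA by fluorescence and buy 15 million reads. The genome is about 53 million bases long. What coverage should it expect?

Any forecast from those numbers assumes that all the DNA belongs to the parasite. Yet a measurement blind to origin overstates any single source. Chicken and bacterial DNA add to this sum as wasted cofactor and carrier traffic add to the others, and they consume reads too. The laboratory should be prepared for well under onefold coverage.

Those assays can be corrected by calculation, but arithmetic cannot recover sequence that was never read. The sample itself must change, and the useful treatment happens to be waiting. About five weeks of storage can raise nuclear coverage roughly fortyfold, to around ninefold, probably because contaminating DNA decays. The evidence is thin, so these figures are only guides.

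Keep the cleaned oocysts agitated in 2% potassium dichromate at about 21°C. They finish sporulating by day three, but most of the gain comes much later, and organelles make up only about 6% of parasite DNA. At five weeks, wash out the dichromate and extract.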